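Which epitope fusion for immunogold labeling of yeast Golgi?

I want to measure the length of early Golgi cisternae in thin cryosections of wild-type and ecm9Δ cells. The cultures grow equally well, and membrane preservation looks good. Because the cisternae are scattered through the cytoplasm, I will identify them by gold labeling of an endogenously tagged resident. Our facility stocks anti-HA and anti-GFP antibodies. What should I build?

Most people would try Anp1 or Mnn9, switching to a small HA tag if a bulky fusion gave no transformants. But ecm9Δ has less of both enzymes in its Golgi, so real cisternae could go unlabeled and drop out of your measurements. Healthy growth guarantees neither retention nor tag tolerance. Build Yol107w-3×EGFP, which both backgrounds tolerate, and use anti-GFP. Its suitability for immunogold and its cis specificity need checking, so double-label with Anp1 in wild type and compare overall and cisternal labeling between strains before measuring lengths.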